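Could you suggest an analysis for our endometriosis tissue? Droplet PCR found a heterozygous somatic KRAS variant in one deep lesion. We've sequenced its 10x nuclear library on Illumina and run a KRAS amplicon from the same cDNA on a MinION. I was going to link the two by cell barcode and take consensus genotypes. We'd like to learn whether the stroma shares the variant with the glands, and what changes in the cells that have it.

Run that as your permissive set, but it can overcall enough to make normal stroma look mutant. Make a strict set too, retaining only reads whose barcode and UMI combination Illumina assigned to KRAS. Settle glands versus stroma with this set, treating scant coverage as inconclusive. Then use the larger permissive set to compare expression only within compartments shown to be carriers, making sure strict calls point the same way. Verify surprising strict calls in DNA before removing them. Supposedly negative lineages can be contentious, as microglia remain in cortical dysplasia.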